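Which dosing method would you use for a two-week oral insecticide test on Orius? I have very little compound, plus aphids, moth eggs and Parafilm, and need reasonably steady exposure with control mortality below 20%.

I'd use a liquid diet sealed in small Parafilm domes, which gives a known concentration and uses very little compound. Dipped eggs or aphids add contact exposure and give an uncertain oral dose, since Orius suck out the contents.

As a starting recipe, homogenise moth eggs in two or three volumes of 5% sucrose, strain, add the compound and freeze daily aliquots. Keep any acetone below about 0.5% and equal across treatments. Seal 20 to 30 µl in thinly stretched Parafilm and replace daily to limit spoilage. Thirty bugs then need about 10 ml over the fortnight, or 1 mg of compound at 100 mg/l.

House young adult females singly at 25 °C, 60 to 70% humidity and 16 hours of light, with a damp wick. Include plain and solvent controls, plus a toxic reference such as dimethoate.

Survival on the diet is the main uncertainty, so first run 20 undosed bugs for the full period. Food dye in a few domes lets you check feeding from the droppings. If mortality approaches 20%, dose through domes of plain 5% sucrose as the only drink, with a small fixed ration of untreated eggs, accepting more variable intake. Avoid alternating dosed food with days of unlimited eggs, since well-fed bugs may largely wait out the dosing days. If the compound won't stay dissolved, use dipped, dried eggs daily and report the exposure as oral plus contact.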